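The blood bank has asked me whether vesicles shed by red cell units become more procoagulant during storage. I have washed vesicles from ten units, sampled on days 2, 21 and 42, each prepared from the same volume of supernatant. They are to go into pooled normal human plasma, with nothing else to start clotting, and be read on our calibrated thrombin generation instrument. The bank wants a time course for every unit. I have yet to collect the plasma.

I should block tissue factor pathway inhibitor (TFPI) in the plasma with antibodies, and draw that plasma into tubes chosen for low contact activation.

My day 2 samples may be very weak triggers. Even with no corn trypsin inhibitor or added phospholipid, TFPI can hold them to late, erratic curves that never finish. An unfinished curve gives no endogenous thrombin potential, and its peak is inflated because the alpha-2-macroglobulin correction is missing. I could lose the baseline of every time course. Red cell vesicles should carry little tissue factor, but TFPI also restrains factor Xa and early prothrombinase, so blocking may still help.

1. I will draw donors into Sarstedt Monovette 0.106 M citrate tubes and discard each first tube, so that the plasma does not start itself.
2. I will spin at 2,000 g for 15 minutes at room temperature, pool, spin again and freeze aliquots at −80°C.
3. On the day, I will incubate thawed plasma with inhibitory anti-human TFPI antibodies for 15 minutes at 37°C, starting at 100 µg/mL and titrating against day 2 samples and blanks.
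4. Duplicate wells will get 70 µL treated plasma, 10 µL vesicles and 20 µL Tris-buffered saline with 0.5% albumin. Calibrator wells will get the same treated plasma. Corn trypsin inhibitor stays out because it suppresses the contact-pathway signal, and phospholipid stays out because it masks differences.
5. After 10 minutes of warming, I will add calcium and fluorogenic substrate, record for 90 minutes and plot peak thrombin against storage day.

The support for this is limited and comes from vesicles isolated from plasma, with the tube choice less certain than the blockade. My first plate must therefore show flat treated blanks and complete day 2 curves. My report will describe vesicle activity with a natural brake removed, which says nothing certain about transfused patients.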